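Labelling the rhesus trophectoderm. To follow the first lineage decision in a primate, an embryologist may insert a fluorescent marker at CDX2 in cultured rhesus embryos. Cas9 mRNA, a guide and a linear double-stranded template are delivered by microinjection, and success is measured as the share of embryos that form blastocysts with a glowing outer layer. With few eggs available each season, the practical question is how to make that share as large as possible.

Deliver the reagents to the zygote once two pronuclei appear. Waiting for cleavage helps in mice, but in the closely related cynomolgus macaque it reduces insertion, even at four cells, nearer genome activation. Extra blastomeres cannot compensate if success per cell drops far enough. Improve yield instead by curbing a rival repair pathway: add CasRx mRNA (100 ng/µl) and three or four guides targeting POLQ transcripts (50 ng/µl each). Applying this to rhesus extrapolates from sparse evidence, so test any later timing against zygotes from the same collection before adopting it.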